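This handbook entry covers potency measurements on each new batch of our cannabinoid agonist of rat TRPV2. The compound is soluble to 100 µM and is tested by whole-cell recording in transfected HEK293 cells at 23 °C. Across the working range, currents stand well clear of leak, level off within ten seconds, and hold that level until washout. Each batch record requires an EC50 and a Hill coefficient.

Weak agonists with small, sluggish responses can require an agonist-free heat ramp to about 60 °C followed by recording at 42 °C, because unfinished responses distort the curve. This compound settles within seconds at room temperature, so use the ordinary procedure.

1. Record at 23 °C in calcium-free solutions. A fixed temperature keeps batches comparable, and omitting calcium limits desensitization. Heating would add stress and change the channel's state unnecessarily.
2. Collect a steady baseline with ramps from −100 to +100 mV, so that resting current can be subtracted.
3. Apply six to eight increasing concentrations, up to 100 µM, for about 30 seconds each. This comfortably covers the rise, but confirm that each trace ends flat.
4. Include matched vehicle and untransfected cells, which reveal solvent effects and background currents.
5. Fit the subtracted plateaus to I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Analyze the two end voltages separately, since potency can depend on voltage.
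6. Enter the values with the recording temperature, provided the top concentrations approach a maximum. Without that maximum, the EC50 is poorly constrained.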